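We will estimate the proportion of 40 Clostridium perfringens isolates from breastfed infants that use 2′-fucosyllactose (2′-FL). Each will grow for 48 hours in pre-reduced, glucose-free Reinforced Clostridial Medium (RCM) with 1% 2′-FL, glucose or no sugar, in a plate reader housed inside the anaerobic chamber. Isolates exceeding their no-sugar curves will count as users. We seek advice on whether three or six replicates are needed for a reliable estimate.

Oxygen exposure during readings is the usual objection to plate assays, but these plates never leave the chamber. My concern is that every measurement shares one background, while the claim is about what the organisms can do at all. Replication measures scatter within a condition. If the condition itself conceals a trait, more replicates simply agree more convincingly on its absence.

Here that background is RCM, and the proportion would come out too low, possibly zero. C. perfringens strains that gain nothing from 2′-FL in RCM can consume it in yeast-Casitone medium. The evidence is limited and the cause unknown, but it concerns precisely this species and sugar. Healthy glucose curves would give no warning, because glucose does not require the machinery for handling an oligosaccharide.

I would spend the six replicates as three in RCM and three in yeast-Casitone, which is YCFA without its fatty acids. Give each medium its own no-sugar, glucose and uninoculated wells, and compare areas under the curves within each. Budget for thin-layer chromatography of supernatants from every isolate, however flat its response, and for acetate and butyrate measurements.

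For remaining negatives, check for a GH95 fucosidase, its signal peptide and a fucosyllactose transporter before scheduling a third medium, which is warranted mainly when the gene comes with either feature. Count an isolate as a user when 2′-FL loss accompanies extra growth or fermentation in any medium.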